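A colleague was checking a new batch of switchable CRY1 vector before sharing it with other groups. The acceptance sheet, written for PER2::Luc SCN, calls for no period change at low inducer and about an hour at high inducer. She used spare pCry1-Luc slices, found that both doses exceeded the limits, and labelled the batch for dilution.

Period shifts arise from the added CRY1 and the clock receiving it together. PER2::Luc modifies a CRY1 binding partner, while pCry1-Luc leaves it native. With the latter, even a normal batch may give nearly an hour at the supposedly inactive dose and up to about double the lengthening at high doses. Her result therefore does not establish excess potency. Before diluting, she should run this batch in both lines and judge it on PER2::Luc. That also checks the line difference, for which evidence is sparse and the mechanism unproven.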